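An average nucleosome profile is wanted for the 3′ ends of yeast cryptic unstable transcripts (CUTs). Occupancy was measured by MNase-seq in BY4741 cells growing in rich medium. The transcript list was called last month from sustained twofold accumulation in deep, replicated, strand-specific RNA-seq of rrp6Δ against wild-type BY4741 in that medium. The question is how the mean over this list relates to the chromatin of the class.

A list's mean profile equals (1 − f)C + fU, where C is the mean for true members, U is the mean for mistaken entries, and f is their fraction. The second term causes trouble when a catalogue inherited from less sensitive or mismatched experiments contains transcripts lacking the defining response. Here every entry was selected for that response using sensitive data from the same strain and medium. Thus f should be small, and the mean approximates C. No retesting is needed. Align the whole list at its 3′ ends and average in unscaled 500 bp windows.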